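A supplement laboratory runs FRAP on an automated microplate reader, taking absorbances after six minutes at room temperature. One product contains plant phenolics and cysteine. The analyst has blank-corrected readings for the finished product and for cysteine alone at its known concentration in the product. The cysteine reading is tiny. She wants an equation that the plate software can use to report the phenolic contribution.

Absorbance counts the iron reduced, whatever supplied the electrons. Let P and T be the separate phenolic and thiol signals at their concentrations in the mixture. The mixture gives M = P + T + X, where X is the extra reduction that occurs only when they are together. Subtracting T therefore leaves P + X.

Define F = M/(P + T). When T is small, M − T is approximately FP. At two thiols per phenol, expect F near two, and approaching five for some pairs. Path length cancels in this ratio, so wells suffer just as cuvettes do.

Could X be calculated? Its mechanism is unproven, and assuming one or two recycled electrons per thiol tends to fall short. Binding the thiol instead removes both T and X, leaving M(masked) ≈ P.

Accordingly, dispense 2.5 moles of mercury(II) acetate per mole of cysteine ahead of the reagent. Too little masks incompletely, while more causes turbidity. Few compounds have been characterised, so verify an unaltered blank and recovery of P within about 10% in a known mixture. Mercury is highly toxic, making the plates hazardous waste. To obtain an additive total, switch to CUPRAC.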